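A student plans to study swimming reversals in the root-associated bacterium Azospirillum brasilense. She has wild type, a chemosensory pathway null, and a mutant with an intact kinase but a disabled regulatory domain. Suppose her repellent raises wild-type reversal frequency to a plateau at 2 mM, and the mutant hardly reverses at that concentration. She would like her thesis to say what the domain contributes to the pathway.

Question 1. Would this result show that the domain is needed to activate reversals?

Answer. No. A low rate at one dose cannot distinguish too little signal from too much. In surface-moving Myxococcus xanthus, disabling the inhibitory receiver domain of the kinase FrzE raises reversals at low stimulus but stops them at high stimulus. Tested only at the high dose, that brake looks like a required activator. Excess signal may disable the switch, or the domain may be needed to reset it. For her swimmer, such a collapse is a risk to check, and the check is cheap.

Question 2. What should she measure next?

Answer. She should run all three strains at 0, 0.5, 1 and 2 mM, which covers zero and a quarter, half and all of the wild-type saturating dose. The zero and low doses matter most, because that is where a lost brake would show as extra reversals. The null shows the rate without pathway signal. She should film at the same time after each addition, confirm that the cells still swim, divide reversals by tracked time, and plot all three curves together.

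Question 3. How should the curves guide her conclusion?

Answer. A mutant that exceeds wild type and never falls below it lacks an ordinary inhibitor over that range. One that stays low, or rises to a lower level, probably lacks a positive component, unless basal signaling is already high. In that case she should reduce it and retest.

A curve that starts above wild type and falls below it would justify extra strains. A hyperactive receptor without repellent would test whether the drop occurs without the chemical. Deleting a nonessential positive regulator and repeating the doses is the first rescue to try, although success would not prove excess signaling. With that curve, she should report every dose and not call the domain a required activator.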